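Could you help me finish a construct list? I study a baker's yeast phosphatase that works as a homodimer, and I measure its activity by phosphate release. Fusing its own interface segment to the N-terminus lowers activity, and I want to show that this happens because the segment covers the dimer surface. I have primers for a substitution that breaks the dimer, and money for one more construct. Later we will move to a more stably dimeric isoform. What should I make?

Readings like yours arise when a tether holds a segment so close to its site that even weak binding keeps the site covered. Your substitution could therefore break the dimer yet leave the tail fully inhibitory. Spend the money on a scrambled segment with identical composition and linker, and with its contact residues displaced. At equal concentrations, it should match unfused phosphatase while the native tail inhibits. This advice has thin support beyond one protein, so verify it again in the stabler isoform, which may bind the tail more firmly as well.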